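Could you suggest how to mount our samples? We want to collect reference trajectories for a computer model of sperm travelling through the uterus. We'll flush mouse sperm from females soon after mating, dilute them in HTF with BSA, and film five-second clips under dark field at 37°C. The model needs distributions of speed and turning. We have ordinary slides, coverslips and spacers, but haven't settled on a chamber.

Choose the surface first, because you want to describe unrestrained motion in cells that will be next to a wall. Standard ways of keeping cells off walls were worked out on particular preparations, and may fail on cells that have picked up a different outer layer. The recording then describes the tether as much as the cell.

Albumin is the standard protection for mouse sperm, but it earned that place with epididymal samples. Yours will have met accessory gland secretions, which probably change their surface. Your model would learn that most sperm pivot and go nowhere, and simply deleting those tracks would leave a minority that may be atypical.

Expect about three quarters of fresh ejaculated sperm to stick to glass by the head even with BSA present. You need a nonadhesive surface proven on those cells. Start by dipping warm, clean slides and coverslips in molten 0.5–1% agarose, then drain and dry them. Assemble them film inward with 100 µm spacers, rehydrate at 37°C and drain. Run one fresh flush in coated and uncoated chambers, looking for attachment to fall to roughly a tenth or less with tails still vigorous. Once that holds, film at a short, fixed time after mating and give the model only unattached tracks.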